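How can inhibiting an enzyme that makes hydrogen sulfide leave bacteria releasing more of it? Aminooxyacetate attacks a cofactor that sulfide-consuming enzymes also use, so it probably closes a drain while other sources keep flowing. Whenever a drug reaches two processes that govern one quantity, its effect belongs to neither alone.

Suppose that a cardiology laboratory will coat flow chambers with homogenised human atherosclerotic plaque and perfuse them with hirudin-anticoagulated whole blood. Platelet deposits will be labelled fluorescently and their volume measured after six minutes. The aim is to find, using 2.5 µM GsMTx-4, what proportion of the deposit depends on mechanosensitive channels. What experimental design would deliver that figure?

This figure also comes from one drug's net effect, so any second target will be folded in. In place of the sulfide consumers stands P2X1, the platelet's ATP-gated channel, whose calcium responses fall by about 40% at this dose. On collagen, P2X1 adds to thrombus growth in whole blood. It is a source where the bacteria had a drain, so the likely error on plaque is an overestimate of mechanosensing, though that needs checking.

Bacterial genes can be deleted, but donor platelets call for a second drug. Use 1 µM NF449, verified to give full P2X1 block, and run solvent-matched arms with vehicle, GsMTx-4, NF449 and both. NF449 against vehicle should show whether P2X1 matters on plaque. Calculate the wanted proportion, with P2X1 blocked, as 1 − (volume with both drugs/volume with NF449 alone).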